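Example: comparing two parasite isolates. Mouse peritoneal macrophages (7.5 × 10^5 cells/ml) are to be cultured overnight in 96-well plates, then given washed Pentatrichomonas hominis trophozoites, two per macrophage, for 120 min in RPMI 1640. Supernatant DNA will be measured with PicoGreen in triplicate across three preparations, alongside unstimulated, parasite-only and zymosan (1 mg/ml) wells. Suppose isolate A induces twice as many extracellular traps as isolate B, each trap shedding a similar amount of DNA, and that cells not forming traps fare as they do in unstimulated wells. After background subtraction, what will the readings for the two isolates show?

Let's start with how much DNA we have. Assuming 200 µl per well, we seed 150,000 macrophages at roughly 6 pg each, giving about 4.5 µg/ml if everything were released. If, for illustration, B's traps shed 3% of that and A's shed 6%, we get roughly 135 and 270 ng/ml. PicoGreen is linear to about 1 µg/ml, and adding reagent dilutes the sample, so saturation would take far heavier release.

Could necrosis blur the comparison? The dye cannot distinguish spilled DNA from traps, and an extra few percent of cells lysing would rival our signal. But non-trapping cells fare as they do in unstimulated wells, so their leakage subtracts out. We slightly oversubtract because trap-forming cells no longer contribute to that background, but this error scales with trap number and preserves the ratio. Parasite-only wells cover spontaneous trophozoite leakage.

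Parasite nucleases might also remove signal over two hours. However, equal fractional losses preserve the ratio, and PicoGreen still detects moderately fragmented DNA. We would need substantial, unequal digestion, which nothing here suggests.

We should therefore see about twice as much background-subtracted DNA with isolate A as with isolate B. The raw readings will differ by less than twofold because they include background.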